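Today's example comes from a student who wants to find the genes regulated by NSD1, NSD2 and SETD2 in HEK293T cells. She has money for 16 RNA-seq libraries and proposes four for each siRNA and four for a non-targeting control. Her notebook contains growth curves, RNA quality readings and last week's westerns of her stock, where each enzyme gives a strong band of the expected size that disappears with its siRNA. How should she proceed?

She should run the four equal arms just as she proposes.

Remember when that layout goes wrong. It fails when the cells lack one of the enzymes, so that its siRNA can produce little except off-target changes and noise. NSD1 in HepG2 is the case to keep in mind. Its mRNA there is about 1% of TBP or less, even though the enzyme is widespread and has published phenotypes in that line. That is why we want evidence from our own stock before we allocate libraries.

Now look at her westerns. All three proteins are plainly present in the cells she will use, and each band goes away with the matching siRNA. Every arm has something to remove. She has no reason to drop a target, change lines or delay for more baseline measurements.

So we follow the ordinary procedure. First, she sets up four independent transfections, each containing the control and all three knockdowns, with the same total amount of siRNA in every well.

Second, she harvests RNA and protein from matched wells, allowing enough time for the enzymes and their marks to decline.

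Third, she confirms that depletion worked in these particular samples. She also blots H3K36me2 for the two NSD arms and H3K36me3 for SETD2, each against total H3.

Fourth, she prepares the 16 libraries together and compares each knockdown with the control, accounting for transfection batch and correcting for multiple testing.

Finally, she checks her most important genes with a second siRNA or by rescue, because a reagent that hits its target can still hit other things.

Suppose H3K36me2 barely moves after NSD1 depletion. In her cells, compensation by NSD2 would be a reasonable idea to test with a double knockdown, because she knows that NSD1 was there and that she removed it.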